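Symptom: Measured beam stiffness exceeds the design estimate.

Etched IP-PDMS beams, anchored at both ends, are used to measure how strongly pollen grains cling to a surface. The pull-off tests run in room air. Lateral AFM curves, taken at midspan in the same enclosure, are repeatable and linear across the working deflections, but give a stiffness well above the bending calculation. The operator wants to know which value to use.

Assessment: An air calibration misleads when such beams are subsequently used in liquid, where immersion itself can lower stiffness about sixfold, with little added by warmth or two days' soaking. These beams are both calibrated and operated in air, so the calibration applies.

Action: Multiply midspan deflection at detachment by the measured stiffness, as usual. Do not divide by six or adjust towards the calculation. Models omitting prestress can run three to eight times too soft even for wet beams, and further off for dry ones, so the mismatch alone indicates no fault.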